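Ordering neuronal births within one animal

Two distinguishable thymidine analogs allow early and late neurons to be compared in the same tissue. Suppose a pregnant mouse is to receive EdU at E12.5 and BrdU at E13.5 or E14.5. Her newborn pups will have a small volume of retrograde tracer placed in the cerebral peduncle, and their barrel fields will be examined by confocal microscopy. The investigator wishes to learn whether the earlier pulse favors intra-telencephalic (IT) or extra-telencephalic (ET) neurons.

Paired pulses control for differences between litters, but they cannot reveal where an untraced neuron projects. A small peduncle injection correctly identifies the ET neurons it labels, most of which are born at E13.5. It leaves essentially the whole E12.5 cohort unmarked, as does tracing from the callosum. If all peduncle-negative neurons are scored as IT, the first analog will therefore appear to favor IT simply because of the scoring rule. Scoring the same cells as ET could instead exaggerate an ET lead.

The best available course is to give each class its own label. At P5, fill the corpus callosum with fluorescent cholera toxin B on one side and inject a second color into the opposite peduncle. Timing matters most for layer 6, where about 30% of neurons take callosal label after early injection, against about 10% with adult tracing. The fill is a practical way to identify IT neurons, though greater accuracy than exclusion has not been established.

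At P10, tabulate each analog against each tracer on the peduncle-injected side. Infer order from the traced cells, and report the untraced E12.5 neurons as unclassified.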